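Finding the same stress transcripts after warm and cold tissue digestion, a hasty reader would call them native. Yet cells being separated for RNA sequencing turn on heat shock genes even on ice, so the supposed baseline carries an artifact too.

A silent piece of chick retina can be misread as well. Corners left by cutting tend to start a spreading electrical disturbance, probably through minor injury, which dampens responses to light. In each case, preparation has changed the state that was meant to be observed.

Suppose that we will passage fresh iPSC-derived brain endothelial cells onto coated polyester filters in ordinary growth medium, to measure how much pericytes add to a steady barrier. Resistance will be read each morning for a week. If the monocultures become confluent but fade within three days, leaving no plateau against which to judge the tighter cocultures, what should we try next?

Like the cold digest, the monoculture is a reference that has itself been disturbed, here by passaging. Like the retina, it will tend to underperform, inviting the conclusion that a lasting barrier requires pericytes.

Since passaging is unavoidable, the next move is to help the cells through it. Without ROCK inhibition, their resistance can peak at half its attainable value and then decline, and pericytes rescue this deficit. Repeat with 10 µM Y-27632 for the first 24 hours, just as for thawed cells, withdrawing it before coculture. Keep untreated monocultures and cocultures alongside, and count as enhancement only what pericytes add above the inhibitor-treated control.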